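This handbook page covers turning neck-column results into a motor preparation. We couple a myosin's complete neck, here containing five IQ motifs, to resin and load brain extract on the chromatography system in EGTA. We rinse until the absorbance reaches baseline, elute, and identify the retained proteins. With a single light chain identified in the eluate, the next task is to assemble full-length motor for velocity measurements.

An eluate contains what survived many column volumes of rinsing. Calmodulin can leave during that time even if it fills most sites on the active motor in EGTA.

1. Run columns in 1 mM EGTA and 1 mM calcium, with control resin lacking the motifs. Accept candidates from either, because calmodulin may be retained only with calcium.

2. Express the motor with both the retained chain and calmodulin, regardless of the outcome. Purify with free calmodulin to offset losses.

3. Measure gliding in EGTA while titrating each chain alone and both together, taking calmodulin from zero to about 10 µM. This is the key test, since rising speed suggests unfilled motifs.

4. If calmodulin restores speed and surplus retained chain lowers it, suspect competition. Provide the retained chain solely through coexpression, and hold calmodulin at a concentration on the plateau.

5. Leave calcium out of motility buffers, because it can slow the motor despite improving recovery.

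6. Verify stoichiometry and IQ-dependent cellular recruitment before calling the assembly native, since speed cannot establish that.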